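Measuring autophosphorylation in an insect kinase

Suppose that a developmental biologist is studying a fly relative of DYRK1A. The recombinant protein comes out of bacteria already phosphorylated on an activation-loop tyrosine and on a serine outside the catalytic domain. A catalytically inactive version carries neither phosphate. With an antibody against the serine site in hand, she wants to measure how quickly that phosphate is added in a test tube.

She should first strip the mature protein with phosphatase and supply ATP. If the serine signal readily returns, that preparation will serve. If it stays absent, the site may react only during folding, an opportunity that the purified enzyme has already passed.

DYRK1A shows how to recover such a reaction. Its Ser97 starts low and rises with ATP when two measures are combined: expression in E. coli at about 6 °C, and replacement of Tyr319 with glutamate or aspartate. Chilling postpones serine phosphorylation, but may also suppress the tyrosine phosphorylation that seems to precede it. Wild type grown cold therefore gains no p-Ser97, and the acidic residue stands in for the missing step. Position matters, since the same substitutions at Tyr321 make the protein aggregate.

This approach is established only for DYRK1A, so the fly enzyme needs its own checks. She should try both acidic residues at each candidate prerequisite site, compare expression temperatures including 6 °C, and purify everything cold. Blotting each variant with and without ATP, beside wild type, will identify any that stay soluble, start low and gain signal. Their rates may only approximate the natural folding reaction.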